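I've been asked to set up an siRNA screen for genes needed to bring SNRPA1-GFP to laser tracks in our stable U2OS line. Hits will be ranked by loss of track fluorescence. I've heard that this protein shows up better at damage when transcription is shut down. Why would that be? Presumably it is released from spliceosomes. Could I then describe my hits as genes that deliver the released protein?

I can build on the effect itself. The untreated line gives little or no stripe, whereas transcription inhibition, splicing inhibition and higher transient expression each reveal one. Screening untreated cells would leave me almost no signal to knock down.

My release story is only a candidate, though. A small free pool would explain why both drugs and extra protein help, but so would additional binding sites created at the damage by drug or transfection stress. Losing a stripe won't distinguish those.

Fortunately, the protocol is the same either way. I'll add 50 μM DRB one hour before irradiating each well, keeping that timing tight because extended treatment lowers RAD51. Each plate gets vehicle, non-targeting siRNA and GFP-only controls, all at one laser setting. I'll log starting brightness and score the background-subtracted fold change in the track divided by that in the nucleus.

I'll screen in DRB, retest candidates after an hour of 100 nM spliceostatin A, and describe confirmed hits as genes required for inhibitor-dependent recruitment of SNRPA1-GFP.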